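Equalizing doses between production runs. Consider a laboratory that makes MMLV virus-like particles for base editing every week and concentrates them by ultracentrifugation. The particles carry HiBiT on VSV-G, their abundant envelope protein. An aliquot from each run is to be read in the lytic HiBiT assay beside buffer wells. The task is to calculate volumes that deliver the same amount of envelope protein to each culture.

Subtract the buffer reading from each batch, keeping measurements within the linear range, and dose in inverse proportion to the result. A batch with twice the net signal needs half the volume. Concentrated particles of this kind do give some lytic signal without a tag, and for a scarce cargo that calls for an identically processed untagged control. Here, however, the tag is on abundant VSV-G, and the background amounts to only about 1% of the reading. That error is too small to affect normalization, so the buffer blank is sufficient.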